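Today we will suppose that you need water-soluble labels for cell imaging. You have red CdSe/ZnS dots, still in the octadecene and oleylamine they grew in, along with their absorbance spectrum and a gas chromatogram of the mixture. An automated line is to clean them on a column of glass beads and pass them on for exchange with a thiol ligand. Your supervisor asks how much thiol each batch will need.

That dose depends on how many dots and how much competing ligand leave the column, so we must settle the cleanup first.

Most of you would load with ethanol, as you would before centrifuging. But a centrifuge supplies the force that collects the clumps, and in a column they will not attach unaided. What attaches is oil. Load with methanol, which does not mix with the crude, and the oil spreads over hydrophobic beads, taking the dots along.

So condition nonporous, octadecyl-silanized beads with methanol, and introduce crude and methanol together, starting at 2 mL of crude per 24 mL column. Our washing unit, VE, is the volume that clears 99.5% of a dye pulse. Pass 2 VE of methanol, then just 0.5 VE of ethanol, then release the dots with hexane. Ethanol comes late and briefly because it strips the very film that holds your product.

Expect about the purity of one precipitation. Measure the eluted dots by absorbance and leftover ligand by gas chromatography, and base your trial thiol doses on those values.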